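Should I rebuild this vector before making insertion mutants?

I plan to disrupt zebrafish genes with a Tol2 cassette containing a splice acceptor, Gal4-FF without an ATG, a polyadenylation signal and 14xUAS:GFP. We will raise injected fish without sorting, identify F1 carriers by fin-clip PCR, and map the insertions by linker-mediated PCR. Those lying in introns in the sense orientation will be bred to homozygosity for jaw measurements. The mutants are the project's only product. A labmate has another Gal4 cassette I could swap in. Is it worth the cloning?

Best answer: Your vector suits this job as it is.

The choice of activator matters when fluorescence is how you discover insertions. In a Tol2 trap with a 14xUAS reporter and Gal4 lacking its own start codon, Gal4-FF gives far fewer lines than Gal4-VP16, probably because the reporter is driven too faintly for many events to be noticed. Someone picking glowing embryos should build with Gal4-VP16.

You will raise fish unsorted and find carriers from their DNA. An insertion amplifies equally well whether its Gal4 is potent, feeble or entirely nonfunctional. Gene disruption comes from the splice acceptor and polyadenylation signal cutting the transcript short, which needs no UAS activation either.

Inject the plasmid with transposase mRNA, outcross the adults, and genotype and map the F1 as planned. For each promising insertion, use RT-PCR to see how much normal transcript remains in homozygotes, since splicing can skip a cassette. Compare their jaws with those of wild-type siblings. Skip the swap and start injecting.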